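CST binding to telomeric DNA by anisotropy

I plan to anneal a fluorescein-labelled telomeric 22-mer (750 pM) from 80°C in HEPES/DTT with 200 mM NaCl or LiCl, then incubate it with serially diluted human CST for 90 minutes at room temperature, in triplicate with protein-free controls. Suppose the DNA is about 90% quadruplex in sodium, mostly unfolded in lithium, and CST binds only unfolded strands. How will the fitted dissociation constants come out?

Picture one of your strands after annealing. In sodium it spends about nine-tenths of its time folded, but it keeps opening and closing. CST can capture it only while it is open, and each capture draws more DNA out of the folded pool. In lithium the same strand is available nearly all the time. At equilibrium, the apparent dissociation constant is therefore the intrinsic one divided by the fraction of free DNA that is unfolded.

The first question is whether the strand gets enough chances to open during your wait. If it stayed folded for hours, you would see a small, tight-binding component and a low plateau. However, a human telomeric 22-mer in sodium typically opens on a scale of seconds to minutes at room temperature, so 90 minutes allows many openings. At 750 pM, slowly dissociating multistranded structures are also negligible. Kinetic trapping is unlikely to matter.

The second question is whether the strand sees as much free CST as you added. Half-saturation requires the apparent dissociation constant plus about 0.375 nM protein. If the lithium constant is 5 nM, a simple hyperbolic fit turns a tenfold difference into roughly ninefold. Serious compression needs subnanomolar affinity, and a quadratic fit handles depletion unless the constant is far below the probe concentration.

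Expect the fitted dissociation constant to be roughly ten times higher in NaCl than in LiCl, with the sodium curve shifted right but still reaching full binding at sufficient CST. The ratio will be somewhat smaller if some DNA folds in lithium, for example eightfold if 80% is unfolded. With ionic strength matched, the lithium value approximates the affinity for the open strand, while the sodium value also includes the cost of unfolding, roughly 1.4 kcal/mol.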